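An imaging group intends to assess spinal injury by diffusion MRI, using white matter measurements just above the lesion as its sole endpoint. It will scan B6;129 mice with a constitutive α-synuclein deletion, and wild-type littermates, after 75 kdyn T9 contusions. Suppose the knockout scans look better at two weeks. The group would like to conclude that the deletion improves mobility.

Question 1. Would better scans justify that conclusion?

No. In this line and injury, more axons survive just above the lesion centre, but stepping is up to about two points worse than in controls on the nine-point Basso Mouse Scale. Whether MRI picks up that sparing needs checking against sections. Even a perfect structural image would miss the walking deficit.

Question 2. What should be added?

The group should score both genotypes blind and drug-free on days 7 and 14, before any scanning anaesthetic, and count axons in the same mice afterwards. Time spent moving is no substitute, since it matches controls.

Question 3. If the knockouts walk worse, how can the group tell whether they could do more?

After drug-free scoring, it should give both genotypes SKF-81297, a dopamine D1/D5 agonist, at 1 mg/kg intraperitoneally and rescore blind 15 minutes later. This briefly improves stepping in these knockouts, demonstrating capacity rather than a dopamine shortage. The group should report that response separately and rest its mobility claim on the drug-free scores.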